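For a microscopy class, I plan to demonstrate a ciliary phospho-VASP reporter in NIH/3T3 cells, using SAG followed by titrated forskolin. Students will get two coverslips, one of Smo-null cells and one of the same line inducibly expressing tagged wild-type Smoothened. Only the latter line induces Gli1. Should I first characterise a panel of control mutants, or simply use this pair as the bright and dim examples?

You are matching a stain to a transcriptional phenotype, and that can mislead when an altered protein fails one assay but passes another. Smoothened W622A/R632A/R633A can dim this reporter without inducing Gli1, while A635S, designed as a PKA substrate, dims it less. The split is unexplained and results vary between labs, so anyone using those mutants should check both readouts.

Your coverslips, though, carry wild-type protein or none. In these cells, that is the comparison in which the readouts agree: stimulated wild type lowers the signal and induces Gli1. Use the pair. Give 100 nM SAG for 24 hours and your forskolin dose for 15 minutes, then have students divide background-corrected phospho-VASP by background-corrected GFP.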